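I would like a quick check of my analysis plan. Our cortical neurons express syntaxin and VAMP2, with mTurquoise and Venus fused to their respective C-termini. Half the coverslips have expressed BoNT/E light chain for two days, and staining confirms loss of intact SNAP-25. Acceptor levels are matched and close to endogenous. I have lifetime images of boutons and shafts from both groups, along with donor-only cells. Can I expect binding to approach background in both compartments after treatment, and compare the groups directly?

Yes, go ahead. Boutons keep a signal after cleavage of the third SNARE when the tags are N-terminal, because those tags also detect pairing before fusion. Yours are on the C-termini, which come together only once the proteins share a membrane. They therefore report post-fusion cis complexes, and two days without exocytosis should clear nearly all of these. Fit your usual two exponentials and compare the normalised fast amplitudes directly, using donor-only cells for background. Expect similar values in untreated boutons and shafts, and near-background values in both after treatment.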